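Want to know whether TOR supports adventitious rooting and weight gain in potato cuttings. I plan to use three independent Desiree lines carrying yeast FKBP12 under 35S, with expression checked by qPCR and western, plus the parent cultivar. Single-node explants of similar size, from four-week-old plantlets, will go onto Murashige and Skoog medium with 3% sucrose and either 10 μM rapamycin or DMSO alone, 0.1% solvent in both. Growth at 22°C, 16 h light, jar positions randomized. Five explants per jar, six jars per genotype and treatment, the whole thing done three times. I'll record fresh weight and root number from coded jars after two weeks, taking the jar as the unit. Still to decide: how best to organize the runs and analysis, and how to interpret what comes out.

Rapamycin inhibits TOR through FKBP12, and native plant FKBP12 often mediates this poorly, so the transgenic lines should respond much more than Desiree. Could the transgene or its insertion site alter growth by itself? Each line has its own DMSO control, and three independent insertions make a shared positional effect unlikely, so that is covered.

Each run needs 48 jars and 240 explants. Include all eight combinations in every run, distribute explants from each donor across both treatments, and add rapamycin to cooled medium after autoclaving.

Analyze mean fresh weight per jar, logged if needed, and total roots per jar with a negative binomial model offset for explant number. Fit genotype, treatment and their interaction, with run as a block. The key contrasts compare each line's rapamycin response with the parent's, reported with confidence intervals. Slight inhibition of Desiree would not undermine them.

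Expect fewer roots and lighter plantlets in the treated transgenics. If both reductions consistently exceed the parent's, conclude that TOR activity supports adventitious rooting and weight gain in these cuttings.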